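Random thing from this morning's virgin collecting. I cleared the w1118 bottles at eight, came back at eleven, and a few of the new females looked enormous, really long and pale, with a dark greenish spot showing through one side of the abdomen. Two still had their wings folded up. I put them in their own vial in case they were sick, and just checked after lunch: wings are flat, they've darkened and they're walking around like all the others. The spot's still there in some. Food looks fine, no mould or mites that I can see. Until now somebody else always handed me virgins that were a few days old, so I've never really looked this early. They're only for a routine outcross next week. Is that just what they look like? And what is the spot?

Yes, that's exactly what healthy, newly emerged females look like. They come out long, pale and soft, and swallow air to expand the body and help pump out the wings. The wings usually flatten within an hour, and the cuticle darkens and hardens over the next few hours. The two with folded wings had only just emerged.

The spot is the meconium, waste left in the gut from metamorphosis. They generally pass it within the first day, so it's normal for some to still have it after lunch. It's also the best visible sign that a female is young enough to be a virgin.

Yours were at most three hours old, so they're fine for the outcross. Just recheck the sexes, because young males are also pale and easily mistaken for females. Look for sex combs on the front legs and claspers at the tip of the abdomen.

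Keep them at 10 to 20 per vial and check for larvae before setting up next week. Virgins lay unfertilised eggs, so eggs alone are fine, but larvae mean at least one has mated and you shouldn't use that vial. If you need more, collect within about eight hours of clearing at 25°C, or 16 hours at 18°C, which lets you clear in the evening and collect first thing.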